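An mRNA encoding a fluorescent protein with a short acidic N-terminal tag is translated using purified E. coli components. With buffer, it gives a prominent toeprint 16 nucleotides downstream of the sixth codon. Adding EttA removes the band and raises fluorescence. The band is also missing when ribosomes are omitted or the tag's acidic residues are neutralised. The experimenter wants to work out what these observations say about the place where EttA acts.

The natural first reading is that the vanishing band marks rescue. To test it, note that band intensity roughly follows occupancy:

Occupancy = arrival rate × residence time.

If ribosomes detach quickly, residence time approaches zero, hiding the site and making the ATPase-deficient trap EttA-EQ2 useful. Here, buffer gives a prominent, motif-specific band, so residence is long and trapping is unnecessary. EttA lowers occupancy while raising output, which implies faster passage. Subtract 15–16 nucleotides as usual to place the rescued stall's P site at codon six, then identify the causal residue with reporter point mutations.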